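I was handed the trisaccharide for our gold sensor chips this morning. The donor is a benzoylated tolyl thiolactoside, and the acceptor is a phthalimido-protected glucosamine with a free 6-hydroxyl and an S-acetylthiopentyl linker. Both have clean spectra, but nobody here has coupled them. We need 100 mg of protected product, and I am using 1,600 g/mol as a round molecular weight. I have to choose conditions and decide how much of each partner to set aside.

My instinct with a primary alcohol is to combine the partners, add promoter and count on 75%. But that linker is a thioester, and a reagent that activates the donor's sulfur will probably go after it too. With both sugars in the flask, either NIS/TfOH or p-TolSCl/AgOTf could give me next to nothing. Extra material would not cure that. I need the donor to consume the promoter before the acceptor arrives, which could put me around 70%.

I will budget at 50% for now. Acceptor needed is target mass divided by the product of molecular weight and yield, so 100/(1,600 × 0.50) gives 0.125 mmol. As that is 0.9 equivalent, I need 0.139 mmol of donor.

1. I will stir the donor by itself in 1.4 mL of dry dichloromethane with activated 4 Å sieves for 30 minutes, then cool to −78 °C.
2. I will add AgOTf (3 equivalents, 107 mg) in 1:1 ether/dichloromethane straight into the solution and wait five minutes.
3. I will microsyringe in p-toluenesulfenyl chloride (1.0 equivalent, 22 mg), with no extra left to reach the linker.
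4. I expect the color to fade in seconds and TLC to show no donor within ten minutes. If either lingers, I will stop and check my reagents.
5. Only with the donor gone will I run the acceptor, in dichloromethane, slowly down the cold wall.
6. I will warm to −20 °C over an hour, quench with diisopropylethylamine once the acceptor is consumed, and filter through Celite.

A vanished acceptor spot is not proof, so I want the product mass and the S-acetyl peaks near 2.3 ppm (proton) and 195 ppm (carbon).

Precedent is narrow and the attack on sulfur is only inferred, so a small pilot comes first, and its isolated yield will replace my 50%. If the activated donor decomposes too quickly, I will switch to an imidate or attach the sulfur later.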